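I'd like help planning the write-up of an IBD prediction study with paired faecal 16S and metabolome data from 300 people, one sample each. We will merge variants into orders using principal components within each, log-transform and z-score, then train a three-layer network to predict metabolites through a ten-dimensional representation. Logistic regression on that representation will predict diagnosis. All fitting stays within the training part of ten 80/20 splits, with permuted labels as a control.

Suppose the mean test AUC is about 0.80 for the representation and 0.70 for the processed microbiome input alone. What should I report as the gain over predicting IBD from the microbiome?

The obvious reading is a gain of about 0.10 in AUC, from 0.70 to 0.80. With one sample per person and all fitting confined to the training data, that is a fair held-out comparison, provided the permuted labels give about 0.50.

You might wonder whether merging variants into orders undermines it, since species within an order can move in opposite directions in IBD. To create an artificial gap, though, the merging would have to deprive one model of information that the other receives. Here both start from the same processed features, and the network cannot recover a test participant's species detail once it has been discarded. Principal components can also retain opposing shifts within an order that simple summing would cancel. Another taxonomic level might move both scores and the distance between them, so name the level in your methods and result, but it would not invalidate this comparison.

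The gain of about 0.10 therefore holds. You could write: "A ten-dimensional representation trained to predict faecal metabolites raised mean test AUC for IBD from 0.70 to 0.80, compared with the same order-level microbiome features used directly." Give the paired difference for each of the ten splits and describe their spread, without treating the overlapping splits as independent studies. Report the permutation result alongside, and explain that metabolites are needed only for training, so a new prediction requires just the 16S data.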